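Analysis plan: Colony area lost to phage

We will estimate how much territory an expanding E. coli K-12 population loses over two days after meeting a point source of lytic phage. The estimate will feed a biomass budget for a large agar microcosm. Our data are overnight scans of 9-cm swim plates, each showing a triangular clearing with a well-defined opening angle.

We will not project these triangles outward, because that could greatly overstate the loss. Attractant left by killed cells can steer both flanks together, reducing the clearing to a thin trail behind a traveling infection. We will instead measure area on oil-covered 24-cm plates over about 48 hours, extrapolating only after gap width plateaus and infection keeps pace with the front. Supporting simulations will separate nutrient from attractant and use about 1/CV² infection stages, CV being the latent period's coefficient of variation. A merged resource or single exponential stage can conceal closure.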